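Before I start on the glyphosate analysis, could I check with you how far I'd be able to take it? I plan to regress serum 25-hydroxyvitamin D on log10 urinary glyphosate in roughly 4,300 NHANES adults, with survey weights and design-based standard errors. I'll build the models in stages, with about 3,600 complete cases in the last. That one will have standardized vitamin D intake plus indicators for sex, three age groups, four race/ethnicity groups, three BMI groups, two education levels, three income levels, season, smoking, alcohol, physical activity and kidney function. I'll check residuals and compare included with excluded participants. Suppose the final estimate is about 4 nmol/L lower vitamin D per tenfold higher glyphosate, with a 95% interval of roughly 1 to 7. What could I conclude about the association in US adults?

It helps to picture what each molecule has been through by the time you see it. Glyphosate is absorbed from a meal, circulates almost unchanged and reaches the bladder within hours, where it is diluted by whatever the person drank. It tolerates transfer and frozen storage well. Meanwhile, 25-hydroxyvitamin D has spent weeks riding on its binding protein and is also stable in frozen serum. Both arrive intact, but one records the last day or so and the other the last month or two. That mismatch would tend to weaken an association with habitual exposure. Urine dilution could push either way, so a sensitivity model with urinary creatinine is worthwhile.

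I also considered whether income, education, race/ethnicity, BMI and lifestyle overlap enough to destabilise the model. Their overlap with each other mainly blurs their own coefficients. Your glyphosate estimate suffers only insofar as they predict glyphosate, and they would need to explain 75% of its variance to double its standard error. A rough 10–20% is more plausible, inflating it by 5–12%, which your interval already includes.

Assuming you use the glyphosate subsample weights and your checks are unremarkable, you could conclude that higher urinary glyphosate is associated with modestly lower mean vitamin D in US adults after adjustment for those factors. The difference is about 4 nmol/L per tenfold increase (95% interval 1 to 7), or 1.2 per doubling (0.3 to 2.1). That is a defensible cross-sectional association, although it wouldn't show that glyphosate lowers vitamin D or causes deficiency.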